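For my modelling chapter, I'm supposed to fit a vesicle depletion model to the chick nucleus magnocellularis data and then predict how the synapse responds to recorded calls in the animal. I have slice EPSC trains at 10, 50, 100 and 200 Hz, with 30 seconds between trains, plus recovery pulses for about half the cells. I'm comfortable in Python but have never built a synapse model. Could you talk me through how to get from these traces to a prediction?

Start with a Tsodyks-Markram depletion model, and drive it with auditory nerve spike trains that include spontaneous firing.

1. Measure EPSC amplitudes after subtracting the preceding response's tail, and normalise to each cell's mean first EPSC.
2. Let the available pool R start at 1. Each spike releases `p*R`, giving a normalised EPSC of R. Before the next spike, update with `R = 1 - (1 - R*(1-p))*exp(-dt/tau)`.
3. Fit all four frequencies together per cell with `scipy.optimize.least_squares`, trying several starts around p = 0.4 and tau = 100 ms. Use cells with recovery pulses to constrain tau in the rest.
4. Validate by holding out one frequency. If fast trains depress less than predicted, add activity-dependent recovery. Extra depression at short intervals suggests receptor desensitisation, which is prominent here.
5. Convert calls to spikes using bandpass filtering, rectification, saturation, adaptation and a refractory Poisson generator, matched to published chick nerve data for your age.
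6. Precede each call with several seconds of spontaneous firing. The living synapse never gets 30 seconds of rest, so starting with a full pool exaggerates onset responses and depression.
7. Simulate a few hundred trials per call, bootstrapping cells for confidence intervals.

If your slices were cool or in 2 mM calcium or more, also show predictions with faster recovery or lower p, respectively.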